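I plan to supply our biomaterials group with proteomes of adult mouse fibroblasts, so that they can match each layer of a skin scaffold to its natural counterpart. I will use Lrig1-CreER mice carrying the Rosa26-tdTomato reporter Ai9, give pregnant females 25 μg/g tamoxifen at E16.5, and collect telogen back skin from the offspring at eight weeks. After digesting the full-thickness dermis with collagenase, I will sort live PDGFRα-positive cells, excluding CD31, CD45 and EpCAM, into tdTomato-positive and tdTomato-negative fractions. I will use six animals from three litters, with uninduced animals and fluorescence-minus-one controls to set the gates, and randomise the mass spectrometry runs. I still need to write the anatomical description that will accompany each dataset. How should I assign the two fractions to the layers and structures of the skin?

A red cell at eight weeks tells me that it or an ancestor expressed Lrig1 and recombined Ai9 around E16.5. At that stage dermal Lrig1 is concentrated in the upper dermis, so it is tempting to write papillary for positive and reticular for negative. But the label records ancestry, and digesting the full thickness throws away the only direct evidence of position.

Between the pulse and harvest the skin expands enormously, follicles grow down and regress, and the fat layer swells and shrinks. Descendants of upper fibroblasts could end up well below the papillary layer. I also expect this lineage to contribute to the dermal sheath, dermal papilla and arrector pili. The PDGFRα gate should lose much of the muscle, and papillae may resist digestion, so even the structures that are red in the tissue need not be represented in my tube.

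The negative fraction is harder still to place. One modest tamoxifen dose, delivered through the mother, will probably recombine only some of the eligible cells. A papillary fibroblast that escaped looks exactly like a reticular one on the sorter, and both will be pooled with adipocyte precursors and any attached fascia. If labelling is sparse, this fraction could be close to total dermal fibroblasts.

Lrig1-derived keratinocytes will be bright red too, but EpCAM exclusion and PDGFRα selection should remove them. The uninduced animals will reveal Ai9 leak, and its brightness makes it unlikely that I will miss recombined cells. Neither those controls nor randomised runs say anything about depth, though, and the scaffold group would take a layer name literally.

I am confident that I cannot assign these fractions one to a layer, although I am unsure how much upper bias survives into adulthood. I will describe them as "fibroblasts descended from cells labelled by Lrig1-CreER at E16.5" and "unlabelled fibroblasts of mixed origin", both from full-thickness adult dermis. Before digestion I will keep a strip from each mouse for sections, and count red and unlabelled PDGFRα-positive cells by depth and around follicles. Those measured distributions will be the anatomical description, with a plain statement that neither proteome represents a single layer.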